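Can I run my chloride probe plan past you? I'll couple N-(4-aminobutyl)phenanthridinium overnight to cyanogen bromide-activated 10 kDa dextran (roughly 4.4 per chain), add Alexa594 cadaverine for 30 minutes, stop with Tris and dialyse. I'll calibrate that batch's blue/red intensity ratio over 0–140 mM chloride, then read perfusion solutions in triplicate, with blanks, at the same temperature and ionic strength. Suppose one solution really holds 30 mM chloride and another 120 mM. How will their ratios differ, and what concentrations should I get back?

The 30 mM solution will give the higher blue/red ratio, and you should get back about 30 and 120 mM. Chloride collisionally quenches the blue phenanthridinium while Alexa594 stays essentially constant, so the ratio follows R₀/(1 + K[Cl⁻]). Taking a rough K of 10 per molar for illustration, the two ratios would differ about 1.7-fold.

Could the red dye on the same chain disturb the sensor? Some energy transfer might dim the blue signal or lower K, but you're calibrating that very conjugate under matching conditions, so any such effect is already in your curve. Both solutions fall within its range, with somewhat more scatter in millimolar terms at 120.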